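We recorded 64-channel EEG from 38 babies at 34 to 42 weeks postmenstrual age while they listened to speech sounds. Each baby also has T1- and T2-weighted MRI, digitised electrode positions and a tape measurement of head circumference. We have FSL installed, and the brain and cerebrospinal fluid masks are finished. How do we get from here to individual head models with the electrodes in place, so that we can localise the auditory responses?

Your electrodes will be projected onto the scalp, so settle that surface first, using T1 alone. Giving FSL Betsurf both contrasts can roughly double mean scalp error in newborns, even at term, possibly because T2 shows the edge poorly.

1. Set aside scans with cropped scalp or outlines distorted by movement or swelling.
2. Find the T1 threshold maximising w0 × w1 × (m0 − m1)², where w and m are the voxel fraction and mean intensity on each side.
3. Fill the mask in all three planes and take its one-voxel boundary.
4. Run T1-only Betsurf for comparison. Expect a similar average, but local misses can reach about a centimetre and misplace an electrode.
5. The evidence is limited, so hand-trace about a dozen heads across your ages. Measure nearest-boundary distances both ways and, if means are similar, keep the method with the smaller 95th percentile and maximum.
6. Check model circumferences against the tape for systematic offset.

Then subtract brain and cerebrospinal fluid from the filled head to obtain a combined skull and scalp layer, mesh the compartments and register your electrodes.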